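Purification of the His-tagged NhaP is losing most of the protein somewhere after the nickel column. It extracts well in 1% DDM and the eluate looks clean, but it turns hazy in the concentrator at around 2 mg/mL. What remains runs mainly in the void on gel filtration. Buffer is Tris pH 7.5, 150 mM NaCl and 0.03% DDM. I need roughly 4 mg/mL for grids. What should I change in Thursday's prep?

On Thursday I'd remove the imidazole straight after elution, strengthen the buffer and concentrate as little as possible. The likeliest problem is marginally stable protein aggregating in the dense layer at the concentrator membrane, made worse by imidazole and leached nickel.

Work at 4°C with 300 mM NaCl and 10% glycerol, keeping DDM at 0.03%. Use a small resin bed and collect half-column-volume fractions so the peak is already concentrated. Add 1 mM EDTA to the eluate and desalt promptly. Spin at about 2,000 g in five-minute bursts, mixing between them, and stop near 1 mg/mL. Clarify and run gel filtration that day in glycerol-free buffer with 150 to 200 mM salt, then concentrate only the peak just before freezing. At 3 µL per grid, 30 µL is plenty.

The next suspect is loss of stabilising lipid. Keep washes to about 10 to 15 column volumes, and exchange half the prep on the resin into 0.01% LMNG with 0.001% CHS, dropping to about 0.003% LMNG for gel filtration. Detergent accumulating during concentration can also destabilise the protein, so use a 100 kDa cutoff and check the flow-through for losses.

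The third possibility is pH, particularly as Tris set to 7.5 at room temperature approaches 8.1 in the cold. Try small aliquots in MES at pH 6.0 and HEPES at pH 7.0, avoiding the predicted isoelectric point.

To locate the damage, inject some unconcentrated eluate immediately and another aliquot after a few hours on ice. If both look good, concentration is responsible. A growing void peak implicates the buffer or detergent, while a void peak from the outset means you should change the extraction, starting with 1% DDM plus 0.1% CHS.

If it still clouds at 2 mg/mL, freeze the monodisperse material at 1 to 1.5 mg/mL using repeated application, or try graphene oxide or thin carbon supports at around 0.1 to 0.3 mg/mL.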